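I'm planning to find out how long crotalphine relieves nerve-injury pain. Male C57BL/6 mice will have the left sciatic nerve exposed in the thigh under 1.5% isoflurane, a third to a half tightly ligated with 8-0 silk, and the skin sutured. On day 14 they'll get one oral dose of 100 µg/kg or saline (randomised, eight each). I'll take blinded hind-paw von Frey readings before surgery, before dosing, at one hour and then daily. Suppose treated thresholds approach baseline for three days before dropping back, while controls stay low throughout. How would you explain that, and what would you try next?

I'd read that as a single oral dose reversing mechanical hypersensitivity from the nerve injury for about three days. Since thresholds fall again, the drug has suppressed the pain while leaving its cause in place. Next I'd ask what keeps the effect going.

Could some of what you're relieving be wound pain? The incision would have to be sensitising the paw two weeks after surgery. But it's up in the thigh, away from where the filaments touch, and sensitivity from the exposure generally settles within about a week, whereas partial ligation keeps thresholds low for many weeks. Your saline mice also stay low throughout, with none of the recovery you'd expect from a healing wound. So I'm comfortable calling this nerve-injury pain, and those same controls rule out habituation or spontaneous recovery as the reason for the improvement.

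The duration is the interesting part. I'd expect a small peptide to be cleared in hours or less, so three days suggests it starts something that outlasts it. My leading candidate is sustained endogenous opioid signalling, perhaps through CB2 receptors driving release of dynorphin onto peripheral opioid receptors, although the time course alone can't establish that.

I'd repeat the experiment with naloxone or a CB2 antagonist such as AM630, given either before crotalphine or once relief is established, say at 24 or 48 hours, with antagonist-only groups alongside. If pretreatment prevents relief, that pathway is needed to start it. If late naloxone briefly brings the hypersensitivity back, continuing opioid receptor activity is maintaining it. Small doses of kappa- or delta-selective antagonists in the paw would then narrow down the receptor and site, and a plasma time course would tell you whether the relief really outlasts the circulating peptide.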